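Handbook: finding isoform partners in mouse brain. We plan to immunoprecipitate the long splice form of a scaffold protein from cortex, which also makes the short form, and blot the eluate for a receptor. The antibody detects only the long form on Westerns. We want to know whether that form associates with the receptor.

1. Run antibody and IgG pulldowns from wild-type and long-form-knockout cortex. IgG cannot reveal capture of the short form. One blot-specific PKM2 antibody captures its sister isoform and partners from HeLa lysate even without PKM2, which is reason to check in mouse.
2. Blot inputs and eluates for both forms and the receptor, because enrichment can reveal a form invisible in the input.
3. Credit the long form only when the receptor leaves the knockout eluate but stays in its input. Record persistence above IgG as "isoform unresolved."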